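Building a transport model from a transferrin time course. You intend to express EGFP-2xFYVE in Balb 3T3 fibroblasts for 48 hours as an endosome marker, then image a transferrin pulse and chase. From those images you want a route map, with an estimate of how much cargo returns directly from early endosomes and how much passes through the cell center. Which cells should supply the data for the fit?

Use cells whose central recycling compartment you have seen to be intact. This marker, expressed this long, removes it. Transferrin accumulates in enlarged EGFP-positive endosomes and Rab11a disperses outward, so your model would understate the central route. Agreement with a normal release curve would be misleading, since release is unaffected. Filtering out bright cells also fails, as dimmer cells lose their central receptor pool too.

Before fitting anything, do the following.

1. At your working dose and time, prepare probe, EGFP-only and non-binding double C215S samples.
2. Give labelled transferrin for 45 minutes, fix and immunostain Rab11a.
3. By confocal microscopy, score each marker for a cluster next to or under the nucleus. Cover a few dozen cells per sample, including faint cells, and score untransfected neighbours.
4. If the probe lowers cluster frequency, cut expression time or level and repeat. Even this may not preserve the compartment.

Fit the model only to conditions that match the controls. Failing that, build the map from probe-free cells fixed along the chase and stained for endogenous EEA1.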